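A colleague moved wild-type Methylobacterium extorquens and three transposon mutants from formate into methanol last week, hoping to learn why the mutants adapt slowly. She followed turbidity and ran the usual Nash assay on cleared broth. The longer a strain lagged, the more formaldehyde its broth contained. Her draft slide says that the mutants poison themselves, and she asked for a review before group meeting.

Such readings arise either when formaldehyde overflows from overloaded cells or when it escapes too readily from cells with normal contents. Both can track lag, so her slide is premature.

She should restart all four strains near OD600 0.2 for sufficient biomass. Every two to three hours, she should count viable cells, bead-beat fully drained pellets from 5 mL, and assay cleared lysates with Purpald. Dividing the formaldehyde recovered by total cell volume gives the internal concentration. An excess over wild type that coincides with cell death would support poisoning, without proving it.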